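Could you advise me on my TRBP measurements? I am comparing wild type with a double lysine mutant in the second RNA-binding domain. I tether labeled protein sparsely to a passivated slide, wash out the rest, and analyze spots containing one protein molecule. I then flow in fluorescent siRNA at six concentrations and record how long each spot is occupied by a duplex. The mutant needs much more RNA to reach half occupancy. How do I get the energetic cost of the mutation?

A quick Kd ratio would misstate the domain's contribution if the mutant multimerized while wild type bound singly, as can happen when TRBP is titrated in solution. Your proteins are tethered individually with no free protein to recruit, so both complexes are 1:1 and the usual calculation applies.

Fit the fraction of time occupied to [RNA]/(Kd + [RNA]) for each variant. Then calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT equal to 0.59 kcal/mol at 25 °C. Report that as the mutation's cost, with uncertainty from independent slides.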